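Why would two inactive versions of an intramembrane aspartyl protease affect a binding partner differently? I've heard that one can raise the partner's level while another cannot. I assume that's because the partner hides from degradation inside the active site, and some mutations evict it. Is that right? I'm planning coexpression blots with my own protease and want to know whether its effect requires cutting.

First, put an inactive mutant that retains both catalytic aspartates into your design. You need it whether or not your explanation holds.

The behavior you describe occurs with overexpressed SPPL2c and Frey. Wild type raises Frey. Mutating either aspartate abolishes cleavage, weakens Frey binding and removes the increase. Mutating the PAL motif also stops cleavage of a known substrate, but leaves the increase in place. The two proteins associate at natural levels in tissue as well.

Protection inside the active site is a good candidate for the reason, but you are treating an interpretation as an observation. Replacing an aspartate might instead alter the enzyme's conformation and loosen a contact somewhere else, and a weaker pull-down would fit either account. Nor is it a given that another partner, or a relative such as presenilin, will show the same split.

For your protein, do this:

1. Make an aspartate mutant and a PAL mutant. Two aspartate mutants would share the same weakness.
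2. Confirm that the PAL substitution really stops your enzyme from cutting a known substrate. If activity remains, find another inactivating change that spares the aspartates.
3. Run replicate transfections with empty vector, wild type and both mutants at comparable protease levels. Blot the partner and the known substrate.
4. If either mutant is inactive and still raises the partner, conclude that the increase does not require cutting.
5. If both lose the increase, compare binding by co-immunoprecipitation. Include an active mutant with a change near an aspartate, plus a related protease from the same compartment. Retained binding favors proteolysis, whereas reduced binding lets you say only that the residues are needed.

Clone the PAL mutant now, and run it on your first blot.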